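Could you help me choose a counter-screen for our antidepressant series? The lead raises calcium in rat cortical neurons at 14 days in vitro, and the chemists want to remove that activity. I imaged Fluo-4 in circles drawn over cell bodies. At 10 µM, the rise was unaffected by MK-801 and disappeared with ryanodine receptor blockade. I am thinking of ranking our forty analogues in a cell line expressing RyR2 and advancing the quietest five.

Before building that screen, check whether the lead also drives NMDA receptor influx, or you could advance five analogues that retain it. Cell bodies are rich in stores, while NMDA receptors concentrate on dendrites, so both your inhibitor results can coexist with substantial entry.

1. Test vehicle and 3, 10 and 30 µM lead with no blocker, MK-801, store blockade, and both. Start MK-801 at 0.5 µM and verify that it blocks a glutamate response.
2. Measure somata, neurites and all cellular area separately, using background-subtracted (F − F₀)/F₀, where F₀ is baseline.
3. Check entry directly, even if imaging shows no block, since neurite imaging is not a validated replacement. Add ⁴⁵Ca with the lead for ten minutes, wash in ice-cold calcium-free buffer containing 2 mM EGTA, lyse and count. Subtract matching controls without lead, because MK-801 alone can halve basal uptake.

If MK-801 blocks evoked uptake, rank the analogues on neuronal uptake as well as release. If the lead evokes no uptake, a screen focused on stores is better justified.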